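An exploration score is meant to capture how readily someone tries alternatives, by counting choices of the lower-valued of two options. After the rewards are reversed, however, that option is usually the former favourite. People with stubborn habits then score highly without being any more curious.

Blink latency is meant to capture how well a trained mouse times its response. A lenient detector also accepts small random movements, which form a larger share of a poor learner's record, so weak learning resembles faulty timing. In each case, groups differ in a side trait that moves the number.

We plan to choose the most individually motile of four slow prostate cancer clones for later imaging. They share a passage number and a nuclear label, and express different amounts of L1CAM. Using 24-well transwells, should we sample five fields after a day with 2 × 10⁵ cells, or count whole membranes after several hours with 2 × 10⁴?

The clones vary in an adhesion molecule, so a side trait could set this ranking too.

| Score | Intended property | Side trait |
|---|---|---|
| Lower-value choices | Exploration | Habit |
| Blink latency | Timing | Strength of learning |
| Cells underneath | Motility | Cell-cell adhesion |

The larger inoculum covers about the whole membrane. Sticky clones probably aggregate there and stay on top, so we might discard our best mover. The behavioural cases suggest where to look, but their statistical adjustments don't transfer to a count with no record of each cell's contacts.

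**What to learn:** A crowded, prolonged assay can invert the apparent effect of an adhesion protein on motility. The evidence is limited to one line, so check it in these clones.

**What to do:** Take the second option, at 2 × 10⁴ cells. Pilot every clone at 4, 8 and 16 hours, and choose the first countable time with mostly single cells on top. Include 2 × 10⁵ inserts at that same time. If the rankings differ, report both and select from the sparse one.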